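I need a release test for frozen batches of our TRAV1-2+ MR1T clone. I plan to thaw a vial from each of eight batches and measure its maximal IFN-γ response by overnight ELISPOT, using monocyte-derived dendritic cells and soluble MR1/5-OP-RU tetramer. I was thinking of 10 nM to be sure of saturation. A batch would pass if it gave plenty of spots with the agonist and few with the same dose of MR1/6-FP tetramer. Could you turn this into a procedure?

Settle the dose before you judge any batch. MR1/6-FP tetramer can itself trigger IFN-γ when dendritic cells receive high concentrations, even though it is inert when plate-bound, so your rule could reject good cells. The basis for this is narrow, being qualitative and from a single clone, and there is no known threshold that tells us whether 10 nM is safe.

1. Thaw a batch you trust. Use the dendritic cell source, cell numbers and tetramer lots intended for the release test. A coated plate can't stand in for this.

2. Make matched tenfold dilutions of both tetramers from 10 nM to 0.01 pM. With dendritic cells, expect a half-maximal agonist response near or below 1 pM, so you probably need far less than you planned.

3. Run each dose in replicate overnight, along with wells containing both cell types and no reagent.

4. Find where the agonist response levels off, and compare every MR1/6-FP dose with the reagent-free wells. If the control stays at background throughout, that whole range is usable.

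5. If it rises, look first for a lower matched dose that is still on the agonist plateau and has a quiet control. This remedy hasn't been proven, so confirm it on a second plate.

6. Follow up a rise by testing plate-bound tetramer, soluble tetramer without dendritic cells, and another lot. Also compare anti-MR1 antibody 26.5 with an isotype control. It may or may not block the 6-FP response, and because it binds both soluble and cellular MR1, blocking won't reveal which the T cells see.

7. Keep agonist, matched control and reagent-free wells in every batch test, and repeat the titration when the dendritic cell source or tetramer lot changes.

If the control is clean only below the plateau, compare batches there without calling the response maximal. Otherwise, set your pass criteria at the lowest dose that reliably reaches the plateau while MR1/6-FP stays at background.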